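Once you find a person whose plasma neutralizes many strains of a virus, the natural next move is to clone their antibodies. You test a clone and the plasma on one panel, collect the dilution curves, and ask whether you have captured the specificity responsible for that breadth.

You may have captured it even with very few IC50 values, because some antibodies plateau below 50% on most strains. When you see low plateaus, read off the concentration giving 20% absolute inhibition, and use that IC20 for sensitivity and potency across the panel. The evidence for this cutoff is modest, so check that an irrelevant antibody never reaches it and weak antibodies gain no broad coverage. Then compare with plasma ID50. If the same strains respond and the rank correlation is strongly negative, you have support for a shared specificity.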